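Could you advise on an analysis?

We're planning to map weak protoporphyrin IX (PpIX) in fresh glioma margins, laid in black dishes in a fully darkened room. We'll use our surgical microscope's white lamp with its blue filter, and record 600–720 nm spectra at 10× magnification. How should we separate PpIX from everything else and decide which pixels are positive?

Room light is the usual worry, but your darkened room settles that. I'd think harder about what you let the background do, because a contribution barred from a model contaminates the terms that remain. Omit gas combustion from an air pollution model and garbage burning can get extra blame, probably through shared chemical markers.

Your easily omitted contribution is the lamp's own leakage, reflected from the specimen. It can outweigh the falling autofluorescence and make the background rise. Insisting on a fall would widen your uncertainties and probably understate weak PpIX, costing you positive margins.

Fit nonnegative PpIX and photoproduct spectra plus a straight line whose slope can take either sign. Check residuals on normal tissue and shiny spots. Then call a pixel positive when its PpIX amplitude exceeds the 99.99% confidence half-width from its own fit.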